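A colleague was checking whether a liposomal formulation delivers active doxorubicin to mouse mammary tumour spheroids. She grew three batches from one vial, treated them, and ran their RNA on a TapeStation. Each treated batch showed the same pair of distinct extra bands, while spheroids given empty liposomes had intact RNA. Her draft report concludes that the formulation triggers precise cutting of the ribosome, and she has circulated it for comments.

The conclusion should be withheld until these spheroid cultures have had a Mycoplasma PCR. Doxorubicin ordinarily smears rRNA in uncontaminated cells, and infection can make the damage look precise. All three batches could have acquired it from the vial without spoiling the control traces. If it is detected, remake the spheroids from cells that test negative and treat again. A smear replacing the bands would point to infection. The effect is not established in mouse spheroids, and apoptosis can also give bands, so follow them up if they occur in clean material.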